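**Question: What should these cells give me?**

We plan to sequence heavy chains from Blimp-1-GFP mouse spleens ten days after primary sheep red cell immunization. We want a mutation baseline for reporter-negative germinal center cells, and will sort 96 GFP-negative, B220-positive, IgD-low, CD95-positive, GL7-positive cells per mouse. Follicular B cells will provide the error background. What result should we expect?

**Best answer**

A mandatory marker is worth a thought, because strict criteria can reject real cases. Purity cutoffs, for instance, condemn root DNA that would amplify perfectly well.

For that to happen, though, some of your targets must lack the required property. The known trouble with GL7 concerns Blimp-1-expressing cells, which apparently lose it while differentiating. People collecting those must rescue mutated GL7-low bright cells and leave the mostly germline GL7-negative dim ones behind.

You want reporter-negative cells, which have not undergone that rise in Blimp-1. The missed population is outside your target altogether. Expect ordinary germinal center mutation loads, with most cells above follicular background. Run the standard GL7-positive gate as planned, and calculate load as 100 times the germline mismatches divided by the bases assessed.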